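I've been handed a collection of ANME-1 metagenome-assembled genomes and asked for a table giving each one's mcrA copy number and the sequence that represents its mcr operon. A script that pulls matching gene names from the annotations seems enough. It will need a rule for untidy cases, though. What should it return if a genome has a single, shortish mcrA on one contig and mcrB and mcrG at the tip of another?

It should set that genome aside for a closer look. Returning one copy and exporting the listed gene could get both columns wrong. In several ANME-1 genomes with this layout, the listed gene is a truncated copy, and there is more mcrA sequence next to mcrBG that the annotation omits. I suspect the gene caller skips it because the contig cuts it off.

I'll begin with length and context. A full gene is around 1.7 kb, so something nearer 1.4 kb deserves attention, although I won't make that a strict cutoff. The recurring sign of the truncated copy is XerC/XerD-type integrase genes on its flanks.

The essential change is that my script must read the contigs themselves. Neither the gene names nor the predicted proteins contain the missing piece. I'll cut out everything between mcrBG and the contig end and compare it with a full-length mcrA, using a translated search in all six frames or a nucleotide alignment.

Any hit then goes into an alignment with the reference and the short gene. Two halves of a broken gene should complement each other and both lie at contig ends. Pieces that repeat the same stretch of the reference, with different genes next door, favor two loci.

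For those I'll write "two copies inferred, one truncated and one in the operon, expected to be full-length." I would be seeing only part of the operon copy, and a bin can blend close strains. Still, the reading is sensible, as one species has a complete mcrA beside mcrBG and a very similar truncated copy on the same scaffold.

Where the remaining DNA is too short to interpret, the count will read "unresolved," with long reads or PCR across the gap suggested for genomes the project depends on. Wherever two loci are supported, I'll export the fragment beside mcrBG, marked as partial, as the operon's sequence.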